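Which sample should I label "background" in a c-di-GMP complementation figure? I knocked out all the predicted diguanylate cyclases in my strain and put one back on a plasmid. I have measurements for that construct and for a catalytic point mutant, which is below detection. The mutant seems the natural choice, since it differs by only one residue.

Neither sample gives you the background. Measure the knockout carrying empty vector, alongside both constructs and empty-vector wild type, using the same inducer, selection and growth phase. Label the empty-vector knockout "background" and subtract it to get each construct's effect, treating nondetects as upper limits.

Your knockout may still have nearly normal c-di-GMP, because even a pseudogene can supply a working catalytic domain from beyond its early stop. Expressing a dead cyclase can make that pool undetectable, exaggerating your rescue. Experience varies among labs, so let the added control show whether it happens in your strain.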